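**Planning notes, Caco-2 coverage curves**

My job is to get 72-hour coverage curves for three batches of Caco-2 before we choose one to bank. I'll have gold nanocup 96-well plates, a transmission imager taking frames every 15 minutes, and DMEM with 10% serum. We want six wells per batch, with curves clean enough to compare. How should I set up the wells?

The instrument senses just the space immediately above its surface. With any readout of that kind, material has to lie close to be counted, so the strength of attachment becomes part of the measurement.

My instinct is to leave the gold uncovered so that nothing comes between it and the cells, and to seed lightly so they have room. But loosely held, scattered cells would put very little within range. I could end up ranking three faint curves by their noise.

A thin polyethyleneimine (PEI) layer draws Caco-2 down and helps them spread, and can give more signal than bare gold, poly-L-lysine or collagen IV. Experience elsewhere is mixed, so I'll first compare those four surfaces using one batch, with a small titration of PEI and cell number.

My starting recipe is 50 µL of sterile 100 µg/mL PEI per well, blanks included, for two hours at 37°C. Two sterile water washes will remove the free polymer, which is toxic. After a baseline in warm medium, I'll seed 20,000 cells in 100 µL, because 10,000 tends to leave the signal sparse.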